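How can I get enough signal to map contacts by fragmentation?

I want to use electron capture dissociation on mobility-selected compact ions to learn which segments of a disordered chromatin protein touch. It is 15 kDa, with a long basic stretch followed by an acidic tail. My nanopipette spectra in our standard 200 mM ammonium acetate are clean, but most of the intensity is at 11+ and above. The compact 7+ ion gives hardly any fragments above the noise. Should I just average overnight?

Fix the precursor supply before averaging longer. Your buffer probably suppresses the contacts you want to map. Ammonium acetate is volatile, but until it evaporates it screens the basic stretch from the acidic tail like other salts. The opened chains then emerge highly charged and extended.

Exchange into roughly 20 mM ammonium acetate. By I = ½Σcᵢzᵢ², where c is each ion's concentration and z its charge, that cuts ionic strength tenfold. Don't add NaCl in the hope that adducts will tighten the ions, because the extra screening outweighs them.

Run both buffers in replicate with matching tips and a gentle source. Scale each charge state's cross section distribution so its area equals its fraction of the total signal, then add them. Look for a lower mean and a larger compact fraction. This check matters because the behaviour has been little tested across proteins.

Then fragment a strong, low-charge ion that measures as compact. Remember that your map will describe trapped gas-phase conformers, so contacts in solution need independent support.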